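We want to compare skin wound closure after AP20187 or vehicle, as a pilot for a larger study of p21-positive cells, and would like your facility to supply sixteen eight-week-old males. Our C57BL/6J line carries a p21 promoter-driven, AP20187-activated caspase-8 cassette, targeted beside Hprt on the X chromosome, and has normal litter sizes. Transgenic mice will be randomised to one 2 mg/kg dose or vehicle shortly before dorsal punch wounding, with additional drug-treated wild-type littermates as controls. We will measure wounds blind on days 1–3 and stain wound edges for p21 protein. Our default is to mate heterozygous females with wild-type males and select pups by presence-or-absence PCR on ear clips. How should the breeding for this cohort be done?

For your default cross to work, it has to produce transgenic and wild-type males in the same litters, the PCR has to identify them unambiguously, and the selected animals must be able to express the cassette throughout the target cell population.

A heterozygous mother passes the cassette-bearing X to half her sons on average, while the father supplies their Y. You therefore get both kinds of male with the same background and maternal environment. Homozygous mothers would double the transgenic yield, but you would lose the wild-type littermates.

The point most worth checking is X inactivation, since a cassette beside Hprt should be subject to it. A heterozygous female would test positive by PCR yet have the cassette silenced in roughly half her cells, leaving many p21-positive cells insensitive to AP20187. Your cohort is entirely male, however, so each animal's single X stays active, and the mother's mosaicism does not carry over to her sons. This also settles the genotyping, because every positive male is hemizygous and there is no zygosity to resolve. How completely one dose clears the cells is a question for the pilot and its wound-edge staining, and a different cross would not improve it.

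That leaves numbers. Normal litter sizes give no reason to expect substantial loss of carriers, so about a quarter of pups should be transgenic males and another quarter wild-type males. I read your request as sixteen transgenic males, with the controls additional. That takes 64 pups on average, while about 80 gives close to a nine-in-ten chance of reaching sixteen. At six or seven pups per litter, this means twelve or thirteen litters, which should also supply about twenty wild-type brothers. If sixteen is the total including controls, nine or ten litters should do.

Breed the cohort as you proposed, mating heterozygous females with wild-type C57BL/6J males about eleven to twelve weeks before wounding and selecting the sons by presence-or-absence PCR on ear clips.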